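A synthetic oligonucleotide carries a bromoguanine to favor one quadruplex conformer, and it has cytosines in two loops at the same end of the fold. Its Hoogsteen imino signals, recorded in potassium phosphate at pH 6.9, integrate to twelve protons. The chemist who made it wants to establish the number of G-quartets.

Each quartet contributes four iminos, so n quartets give area A = 4na, where a is one proton's area. However, a stacked C•C pair gaining and losing a proton can broaden away its neighboring quartet near neutrality. Then A = 4(n − 1)a, and four reads as three. Cooling may not slow the motion enough, so shift the protonation equilibrium instead. Titrate the folded sample across pH 4.5–9.4 without reannealing, and evaluate A/(4a) where intensity is fullest, probably below 6. This mechanism is inferred from limited evidence, so check that the aromatic fingerprint persists, since new peaks suggest refolding.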